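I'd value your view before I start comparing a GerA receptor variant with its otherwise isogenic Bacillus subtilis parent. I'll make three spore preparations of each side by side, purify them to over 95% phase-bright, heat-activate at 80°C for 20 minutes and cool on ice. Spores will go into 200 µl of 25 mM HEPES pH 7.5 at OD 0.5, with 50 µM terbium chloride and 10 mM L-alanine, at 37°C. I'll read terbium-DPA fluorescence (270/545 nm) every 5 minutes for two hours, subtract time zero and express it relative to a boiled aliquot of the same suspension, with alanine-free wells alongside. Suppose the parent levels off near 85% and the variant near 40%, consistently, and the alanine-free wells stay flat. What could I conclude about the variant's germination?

The main question is whether 40% of the boiled signal means that about 40% of the spores germinated. It could instead mean that every spore released part of its DPA, but individual spores normally empty within a few minutes once rapid release begins. A receptor variant should change whether and when they commit, so a bulk plateau is a good approximation to the fraction responding. Normalising to each suspension's boiled aliquot handles differences in DPA content and spore number, and a few percent of phase-dark spores cannot explain a 45-point gap.

Could the terbium response distort the comparison? At OD 0.5, complete release should give very roughly 10 to 30 µM DPA, below your 50 µM terbium. Some curvature is possible, but it would affect both strains alike and tend to compress their difference. HEPES also avoids the interference that phosphate would cause.

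The variant receptor could also be more sensitive to heat activation. Treatment at 80°C for 20 minutes is well tolerated by normal B. subtilis spores, and nothing here points to selective damage. It would matter mainly if you went on to claim a particular molecular mechanism.

You can conclude that the variant has a substantial, partial defect in L-alanine-triggered germination under these conditions. It releases about 40% of its DPA against the parent's 85%, consistent with roughly half as many spores germinating within two hours. The flat alanine-free wells show that release depends on the germinant. Because the curves level off, this is a lower extent of germination over that period, although it does not mean that the receptor has half its normal activity or that the remaining spores are dead. The assay does not separate reduced receptor abundance from impaired sensing or signalling. An endpoint phase-contrast count would let you quote the germinated fraction directly.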